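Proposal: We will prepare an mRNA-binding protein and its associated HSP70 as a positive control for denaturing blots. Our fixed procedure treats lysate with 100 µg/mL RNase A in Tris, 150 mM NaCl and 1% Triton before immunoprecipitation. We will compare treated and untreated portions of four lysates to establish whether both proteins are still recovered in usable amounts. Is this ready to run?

Review: I paused over the use of an enzyme on an intact particle, since buried material can escape an agent added from outside. At this salt concentration, some messenger ribonucleoproteins withstand RNase A, probably because their packing covers the RNA. That misleads anyone who takes a retained partner as evidence of RNA-independent binding.

You, however, are asking only whether this procedure delivers both proteins. Sheltered RNA may well hold some HSP70 in place, but that HSP70 will serve just as well once boiled in sample buffer. The yield answers your question whatever the linkage is.

Go ahead in the stated buffer. Wash the portions identically, blot for both proteins, and report how much of each the procedure recovers.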